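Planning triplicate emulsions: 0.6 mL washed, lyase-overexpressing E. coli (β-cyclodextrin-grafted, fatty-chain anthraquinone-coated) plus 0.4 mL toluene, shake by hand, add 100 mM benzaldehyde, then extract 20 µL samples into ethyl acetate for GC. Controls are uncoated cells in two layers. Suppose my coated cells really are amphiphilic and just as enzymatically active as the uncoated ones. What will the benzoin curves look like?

The coated cells should give a curve that climbs more steeply and levels off sooner, while the two-layer controls rise slowly and steadily. Both should head towards a similar plateau if the enzyme stays active, though the controls may not get there during your run. The ceiling is 50 mM benzoin from 100 mM benzaldehyde on the same volume basis, and the reversible reaction may stop somewhat short of it.

Amphiphilic cells gather at the toluene–water boundary and stabilise droplets. With equal enzyme activity, the gain comes from more interface and shorter diffusion paths for substrate and product.

Is shaking by hand vigorous enough? It would only erase the advantage if it left the phases essentially as two layers. These liquids are thin and easily dispersed, and adsorbed cells keep the droplets from merging. As a rough estimate, even coarse 200 µm droplets give 0.4 mL of toluene about 120 cm² of surface, against around 1 cm² for a flat boundary. The rate will rise by much less than that, because the enzyme becomes limiting, so hand-shaking is ample.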